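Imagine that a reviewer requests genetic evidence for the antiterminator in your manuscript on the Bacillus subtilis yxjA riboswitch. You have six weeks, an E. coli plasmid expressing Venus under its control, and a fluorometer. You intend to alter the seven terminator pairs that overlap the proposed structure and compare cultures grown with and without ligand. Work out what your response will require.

1. What would a rushed experiment get wrong?

It would appear to refute the antiterminator. Trading the partners in all seven pairs should lock expression off on paper, yet this reporter stays on. The defect persists without the aptamer, which rules out aptamer pairing as the explanation. Damage to the terminator's own function is the likeliest reading, with the mechanism still unsettled.

2. How would you interpret a mutant that remains bright?

First make the same deletion in mutant and parent, removing the aptamer along with the antiterminator's upstream strand. Run blank and no-terminator controls, and verify that the truncated parent is dim. A mutant brighter by more than replicate variation has a leaky terminator, so trade fewer pairs or change ends. If both are equally dim, search for unintended pairing with the removed sequence.

3. Which experiment should answer the reviewer?

Trade one, two and three pairs cumulatively from each end, measuring them beside the parent in both conditions. Expect two from either end to suffice here, although that number is not established for the native host. Present the smallest mutant that stays dim as support for the model, and add no further changes.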